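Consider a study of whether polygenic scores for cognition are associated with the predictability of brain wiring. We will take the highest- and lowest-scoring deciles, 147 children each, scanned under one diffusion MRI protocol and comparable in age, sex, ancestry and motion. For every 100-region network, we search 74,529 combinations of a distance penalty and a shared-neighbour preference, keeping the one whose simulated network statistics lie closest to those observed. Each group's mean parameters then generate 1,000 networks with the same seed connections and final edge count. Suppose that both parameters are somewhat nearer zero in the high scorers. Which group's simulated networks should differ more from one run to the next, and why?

It helps to follow an edge from scan to simulation. Tractography gives each child a network, which is reduced to statistics and then to two fitted parameters. Averaging leaves behind the variation between children, so only one parameter pair per group reaches the simulator. With seeds and edge count fixed, and assuming common region coordinates, differences between runs come entirely from the random choice of each new edge.

That choice is weighted by a distance term multiplied by a shared-neighbour term. Strong parameters concentrate probability on a limited set of nearby pairs with overlapping neighbours, which get picked repeatedly. Nearer zero, probability spreads over more of the 4,950 possible pairs. No edges are lost, but they have more places to go.

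One complication is that the shared-neighbour rule feeds back on itself, so a strong preference can amplify early chance choices into different clusters. To reverse the prediction, this would have to outweigh both the tighter distance constraint and the common seed, which steers each run towards the same neighbourhoods. That seems unlikely with a modest shift in both parameters.

The last step, scoring dissimilarity, also matters. Summary statistics discard edge identity, and two nearly random networks can share few edges yet have very similar clustering or efficiency. Edge overlap therefore tests the prediction most directly, while the spread of any one global statistic need not follow it.

I would expect the high scorers' simulated networks to differ more from run to run, probably modestly, because their weaker constraints make more connections plausible at each step. You should see lower pairwise overlap among the non-seed edges. This would describe a more stochastic fitted model, without by itself showing that those children's brains develop more randomly.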